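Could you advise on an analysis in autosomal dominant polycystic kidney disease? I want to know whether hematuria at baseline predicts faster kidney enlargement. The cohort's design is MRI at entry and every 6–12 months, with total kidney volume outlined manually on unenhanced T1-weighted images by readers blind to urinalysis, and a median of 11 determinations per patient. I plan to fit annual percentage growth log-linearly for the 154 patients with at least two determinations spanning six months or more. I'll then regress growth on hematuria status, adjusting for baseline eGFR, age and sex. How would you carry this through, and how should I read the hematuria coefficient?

Your entry rule admits slopes of very different precision. If manual outlining errs by roughly 2–3% per scan, two scans six months apart give a growth rate uncertain by about 6–8 percentage points a year, comparable to typical growth of around 5%. However, your median patient has 11 scans over roughly five to ten years, which brings that uncertainty to about half a point or less. Short series should be a small minority, and with blinded readers their errors have no reason to favour either group. They will widen the interval somewhat without biasing the coefficient, so the plan is sound.

For each patient, regress the natural log of total kidney volume on years since the first MRI, and convert the slope b to annual percentage growth as 100 × (exp(b) − 1). Regress those rates on hematuria, coded 1 or 0, plus baseline eGFR, age and sex. Inspect the residuals, use robust standard errors, and report the group sizes, adjusted mean growth rates and the coefficient with its 95% confidence interval.

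The coefficient is the difference in annual growth, in percentage points, between patients with and without hematuria who are alike on those covariates. A value of +1.5 would mean, for example, 6.5% versus 5% a year. An interval wholly above zero supports hematuria as a predictor of faster enlargement. If it spans zero, you have no clear evidence of an association, and its upper limit shows how large a difference remains plausible.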